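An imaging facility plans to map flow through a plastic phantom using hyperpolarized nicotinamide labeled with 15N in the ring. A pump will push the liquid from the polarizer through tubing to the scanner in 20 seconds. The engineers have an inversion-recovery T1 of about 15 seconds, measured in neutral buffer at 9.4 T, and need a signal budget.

Write the detected amplitude as A = A0 × exp(−t/T1,route) × sin α, where A0 represents the starting polarization, t the travel time and α the flip angle. Inserting 15 s predicts that a quarter survives. However, the tubing crosses weak fields, where neutral T1 is nearer 2.5 s, leaving under 0.1%.

Retaining half requires T1,route ≥ t/ln 2, or about 29 s. The variable that can deliver this is pH. Relaxation continues to slow far beyond the pKa of 3.35, and even pH 9 leaves room for improvement.

Make the solvent from H2O, 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH, set to pH 13. Use alkali-resistant tubing and verify pH 12–13 at the outlet. Leave the frozen stock free of base to avoid hydrolysis.

Omit guide magnets and protective additives from the budget. Omit D2O too, since it fails at neutrality and can reduce lifetime and polarization in alkali.

Support for this is limited and laboratories disagree, so measure outlet signal across several pH values before fixing the design.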